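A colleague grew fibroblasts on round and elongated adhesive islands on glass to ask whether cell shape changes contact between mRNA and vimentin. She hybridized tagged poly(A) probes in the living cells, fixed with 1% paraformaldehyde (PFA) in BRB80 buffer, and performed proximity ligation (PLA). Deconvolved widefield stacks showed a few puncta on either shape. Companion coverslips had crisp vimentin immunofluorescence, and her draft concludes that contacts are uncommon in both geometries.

The conclusion should wait until the fixative has been checked by PLA. For mRNA and vimentin, 1% PFA yields less signal than methanol followed by acetone, and BRB80 does not rescue it. Immunofluorescence can look equally crisp after both, so her companion coverslips do not settle the matter. The customary worry about methanol is RNA extraction, but probes already hybridized in live cells show no detectable loss. The protein should decide the fixative.

She should proceed as follows.

1. Deliver the probes and return the cells to growth medium for 15 minutes.
2. Put one set of coverslips in methanol for 10 minutes and acetone for 2 minutes. Neat solvents at −20 °C and three PBS washes afterward are customary. Process a matching set by her present protocol.
3. Titrate the antibodies for PLA, beginning at two to twenty times the dilution used for staining.
4. Give each set two controls. Untagged probes should produce roughly 0.2% overlap or less. Cells pretreated with 6 mM acrylamide for 4 hours to disrupt vimentin should lose almost all signal.
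5. Collect whole-cell stacks of about 30 cells per condition. Calculate puncta per unit of RNA probe volume and the percentage of probe volume overlapping PLA signal.
6. Repeat the experiment, adopt the preparation with the most specific signal that retains probe volume and filament structure, and only then compare shapes.

Methanol is the likely choice, but she must measure its advantage herself, since little is known across antibodies and cell types and the mechanism is unproven. Even then, partial labeling means her values will be relative and cannot show that contacts are rare in absolute terms.

If she later examines F-actin through phalloidin, those coverslips need 1% PFA in PBS for 10 minutes and 0.2% Triton X-100 for 5 minutes, because methanol disrupts phalloidin binding.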